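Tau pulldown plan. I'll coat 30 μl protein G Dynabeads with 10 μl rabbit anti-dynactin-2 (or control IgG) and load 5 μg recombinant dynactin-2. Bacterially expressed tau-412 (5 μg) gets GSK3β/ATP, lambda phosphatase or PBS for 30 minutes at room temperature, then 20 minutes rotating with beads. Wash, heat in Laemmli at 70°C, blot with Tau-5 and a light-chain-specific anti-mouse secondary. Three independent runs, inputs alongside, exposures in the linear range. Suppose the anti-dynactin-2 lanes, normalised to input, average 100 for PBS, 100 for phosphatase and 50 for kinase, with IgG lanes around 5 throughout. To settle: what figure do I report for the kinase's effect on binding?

Your tau starts out unphosphorylated because it comes from bacteria, so the phosphatase has nothing to remove and should match PBS, as it does. GSK3β converts some of it into phosphorylated forms that may run more slowly. Those could escape the count if they were measured outside your quantification box or detected less well. However, Tau-5 is largely insensitive to phosphorylation, and any change in detection or loss of material should also show in the matching input. Quantify the whole tau region, including shifted species, in both lanes.

Next, tau could stick to beads, protein G or antibody and be mistaken for dynactin-bound material. To explain the drop, that sticking would have to supply at least half the PBS signal. Your IgG lanes put it at about 5% and show no change with treatment, so it needs only a small subtraction. Direct recognition of tau by the anti-dynactin antibody is unlikely at the level required. Unbound tau leaves in the supernatant and washes, while heating in Laemmli should release the retained tau similarly in every condition. Your secondary should also keep rabbit heavy chain from adding signal near tau.

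Finally, kinase and ATP travel with the tau onto the beads, where they could act on dynactin-2. Tau is a good GSK3β substrate and has a 30-minute head start, so it is the likelier target. This bears on the mechanism you assign, but it doesn't alter the measured effect of the treatment. Likewise, phosphorylation may be incomplete, so the figure describes the treated mixture and not fully phosphorylated tau.

Report that GSK3β/ATP treatment reduced tau binding to dynactin-2 by about half. After background subtraction, (50 − 5)/(100 − 5) gives 47% of the PBS control, or a 53% reduction. Calculate that within each run and give the mean and spread, noting that phosphatase had no effect.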